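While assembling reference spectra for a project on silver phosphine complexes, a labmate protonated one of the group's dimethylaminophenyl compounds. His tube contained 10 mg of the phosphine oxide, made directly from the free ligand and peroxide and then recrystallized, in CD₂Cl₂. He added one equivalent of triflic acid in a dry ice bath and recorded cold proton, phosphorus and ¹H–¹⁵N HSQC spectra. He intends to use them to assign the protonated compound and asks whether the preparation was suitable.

Spectra like these arise from simple proton transfer to a metal-free base. When an aminophosphine is bound to silver chloride, triflic acid can also drive out solid AgCl and protonate phosphorus, which is why cold HCl is preferred for those complexes. This tube holds a phosphine oxide that has never met silver, so the preparation was suitable. He should assign the N–H from its HSQC correlation and the movement of the N-methyl signal. A proton-decoupled phosphorus singlet is normal for this compound and gives no reason to repeat the experiment.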